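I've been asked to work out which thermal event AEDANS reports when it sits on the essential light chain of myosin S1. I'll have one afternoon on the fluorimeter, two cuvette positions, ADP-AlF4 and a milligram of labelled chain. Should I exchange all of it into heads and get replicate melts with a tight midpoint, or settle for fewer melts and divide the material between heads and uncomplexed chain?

The job is to identify an event, and the label is on something held in place only by noncovalent contacts. A component like that may unfold where it sits, clump, or drift off. If it drifts off, it makes its own pocket for the probe, which could be either more or less polar. Different events can thus give the same colour change, however precisely I locate it.

With heads alone, I'd probably see a blue step and write down burial in unfolded protein. But this light chain can be bluer off the heavy chain than on it, roughly 486 against 491 nm. The likelier explanation would be release as the regulatory domain melts, and I'd have excellent error bars on a misnamed transition.

So I'll divide the material, particularly as those wavelengths rest on little evidence. I'll take free and bound spectra before heating, exciting at 365 nm, then ramp both cuvettes together at 1°C/min and track I450/I535. Matching initial spectra would mean that release alone can't explain a step. If the free chain is bluer and stays flat while the heads shift, I'll report probable release.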